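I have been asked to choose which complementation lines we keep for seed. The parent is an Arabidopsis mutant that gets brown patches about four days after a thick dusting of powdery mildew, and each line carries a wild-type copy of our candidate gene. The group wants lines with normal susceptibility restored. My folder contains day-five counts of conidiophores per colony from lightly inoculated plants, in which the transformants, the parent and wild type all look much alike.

I cannot recognize rescue until my assay separates the parent from wild type. On these counts, a useless transgene would pass.

Mildew needs living cells, and a light dose can postpone browning until after day five. Any resistance that accompanies the patches may not have started yet, so I need more inoculum and a later harvest.

I will inoculate three-week-old transformants, parent and wild type together at about 100 conidia/mm², checking the dose on agar-coated coverslips. On day seven I will stain leaves from at least ten plants per line with trypan blue. I will count mature conidiophores in five random 0.16 mm² fields per leaf, including dead or bare fields. The colonies will have merged, so I will divide each total by 0.8 mm². A set at 1 conidium/mm² will cover early growth, and uninoculated plants will show whether browning requires infection.

If the parent sporulates less, I will keep lines that return to wild-type levels in independent inoculations. Rescue would implicate the gene, although it would not prove that browning causes resistance.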